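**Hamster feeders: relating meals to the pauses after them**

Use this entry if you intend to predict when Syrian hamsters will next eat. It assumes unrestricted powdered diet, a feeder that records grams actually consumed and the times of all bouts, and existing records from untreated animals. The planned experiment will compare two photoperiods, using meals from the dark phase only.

**Possible problem.** The customary satiety ratio divides the interval after the first meal by that meal's size. In freely fed male Wistar rats on chow in the light phase, it predicts waits less well than gut fullness calculated from all bouts. If hamsters behave likewise, the ratio would misjudge their pauses. However, even in those rats intervals depend much less on fullness in darkness, and no advantage is established for hamsters. Let your controls choose the method.

**Procedure**

1. Measure gut emptying in hamsters on this diet. If x grams clear in T seconds, the emptying constant is k = 2√x/T. The value 0.00055 belongs to male Wistar rats on chow. Fix your k before fitting anything.
2. Set each animal's fullness to zero after a long pause, then work through every bout. Use x_start = max(0, √x_previous_end − k × gap/2)² and x_end = x_start + grams eaten, where gap is the seconds since eating stopped.
3. Take the dark-phase meals of freely fed controls, and set some whole animals aside.
4. In the rest, calculate the mean interval and the ratio. Fit two lines with intercepts to all meals, one predicting interval from meal size and one from fullness at meal end.
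5. Predict the intervals of the reserved animals in all four ways, multiplying by meal size for the ratio. Compare the errors, for example as mean absolute error.

**Decision**

- If nothing beats the mean interval, report intervals and meal sizes separately.
- Otherwise, keep the ratio if it does as well as both lines.
- If the meal-size line beats the ratio and at least equals fullness, use that line.
- If fullness wins, fit each photoperiod separately and compare predicted intervals at a fullness both groups reach. Repeat at 0.5 and 1.5 times k. Remeasure emptying if the conclusion changes, and report it if it holds.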